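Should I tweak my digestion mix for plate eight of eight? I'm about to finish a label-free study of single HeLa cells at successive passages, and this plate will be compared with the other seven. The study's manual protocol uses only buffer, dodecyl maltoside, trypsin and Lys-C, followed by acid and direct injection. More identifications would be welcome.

Mixes like yours miss cysteine peptides in manual single HeLa digests. Adding dithiothreitol (DTT), keeping the acidified digest cold and searching with unmodified cysteine recovers them, with around a fifth more precursors altogether. Labs report different outcomes, so run wells with and without it when you adopt it for your next study.

This plate, though, must be comparable with seven made without DTT. If you switched now, you couldn't separate the effect of passage from the effect of preparation. Finish plate eight with the same mix and search settings.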